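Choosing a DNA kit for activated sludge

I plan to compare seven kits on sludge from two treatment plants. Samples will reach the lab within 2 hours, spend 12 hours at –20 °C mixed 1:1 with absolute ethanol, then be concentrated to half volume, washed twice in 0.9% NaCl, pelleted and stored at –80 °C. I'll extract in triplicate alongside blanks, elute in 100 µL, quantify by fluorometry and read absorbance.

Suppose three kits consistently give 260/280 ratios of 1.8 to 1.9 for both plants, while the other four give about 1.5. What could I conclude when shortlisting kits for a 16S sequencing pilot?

Your DNA starts inside flocs, surrounded by protein, polysaccharide and humic material. Ethanol could denature some of that protein and alter its carryover, but to explain the split it would have to defeat four purification chemistries while sparing three. Two saline washes remove nearly all the ethanol, and lysis buffers denature protein anyway, so I would expect little effect. The supernatants take away some extracellular DNA and DNA from damaged cells, but that loss is shared by all seven kits.

At lysis, the DNA either enters solution or stays in unbroken cells and leaves with the debris. This loss can differ substantially between kits, particularly for Actinobacteria and tightly packed microcolonies. It is invisible to the ratio, since DNA from only the easily broken cells can be perfectly clean, so it remains a question for your pilot.

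More DNA is lost during inhibitor removal, binding and elution, and what remains is diluted into 100 µL. Could 1.5 simply mean too little DNA to read? At 5 ng/µL, A260 is only 0.1 for a 1 cm path, and an offset of roughly 0.04 at both wavelengths would turn 1.85 into 1.5. At 20 ng/µL, the offset would need to be about 0.15, which is unlikely with the correct elution buffer as the blank. Sludge usually yields micrograms of DNA, so this should affect only a poorly yielding kit, which your fluorometry and blanks will expose.

You could reasonably conclude that the three kits give cleaner DNA from sludge prepared this way, and shortlist them. The other four most likely carry over protein, humic material or reagents, or, if their fluorometric readings are very low, recover too little DNA to assess. Rank the three by yield, then use the pilot to establish which amplifies well and best recovers the hard-to-lyse groups.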